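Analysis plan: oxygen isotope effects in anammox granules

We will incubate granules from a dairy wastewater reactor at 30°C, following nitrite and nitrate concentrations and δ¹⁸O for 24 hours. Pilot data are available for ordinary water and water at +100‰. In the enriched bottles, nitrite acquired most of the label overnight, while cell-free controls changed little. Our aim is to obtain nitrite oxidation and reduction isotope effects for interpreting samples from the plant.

Such data arise from fractionation combined with rapid nitrite–water oxygen exchange. Labelling magnifies any mismodelled exchange, which the fitted isotope effects can absorb. Jointly fitting our two pilot waters would conceal that bias.

We will therefore run unlabelled, +25, +55 and +110‰ waters in triplicate and fit each bottle separately. Every parameter will be plotted against water δ¹⁸O, including the combined nitrate term E = ⅔εoxidation + ⅓εwater. We will pool only if no trend appears. Otherwise, we will report persistent drift as model uncertainty and provisionally favour near-natural estimates, whose accuracy remains unproven.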